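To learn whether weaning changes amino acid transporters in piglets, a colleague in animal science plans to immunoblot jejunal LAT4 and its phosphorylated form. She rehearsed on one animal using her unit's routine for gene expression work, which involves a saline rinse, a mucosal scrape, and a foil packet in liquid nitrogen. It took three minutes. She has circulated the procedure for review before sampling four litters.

I recommend changing the collection before those litters are used. A routine that preserves RNA can still leave LAT4 unfit for blotting, most likely because scraped cells burst among digestive enzymes and mucus. Getting clean, unbroken villi matters more than reaching the freezer quickly, and in mice the longer preparation still reveals shifts in phosphorylation.

Keep everything between 0 and 4°C, and use PBS lacking calcium and magnesium. Supply protease and phosphatase inhibitors when collecting and lysing, and preferably during chelation too.

Lay the jejunum open and lightly clear its surface with a coverslip angled at 45°. Put 1–2 cm pieces through three 20 mL PBS washes, each with 10 seconds of hard shaking. Turn them slowly for half an hour in PBS containing 2 mM EDTA, and discard that solution. Invert gently five times in 20 mL PBS and save the suspension, then repeat in new PBS with 15 forceful inversions. Examine both under a microscope and adjust the force if villi are scarce.

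Spin the villi down for five minutes near 400 × g, then rinse with a three-minute spin near 180 × g. Give the pellet two five-second sonication pulses in 200 µL of buffer (200 mM mannitol, 80 mM HEPES, 41 mM KOH, pH 7.5). Remove debris at 2,000 × g for 15 minutes, and recover membranes from the supernatant at roughly 100,000 × g for one hour. Take them up in 30 µL of buffer and snap-freeze for storage at −80°C.

For each lane, leave 15 µg in reducing Laemmli buffer at room temperature for 20 minutes. Divide actin-normalized phospho-LAT4 by actin-normalized total LAT4.

This advice rests on limited experience in mice, so rehearse once more on piglet tissue. Confirm that the antibodies recognize pig LAT4 and that the full-length band dominates over fragments. Any questions about crypts will need separate samples.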